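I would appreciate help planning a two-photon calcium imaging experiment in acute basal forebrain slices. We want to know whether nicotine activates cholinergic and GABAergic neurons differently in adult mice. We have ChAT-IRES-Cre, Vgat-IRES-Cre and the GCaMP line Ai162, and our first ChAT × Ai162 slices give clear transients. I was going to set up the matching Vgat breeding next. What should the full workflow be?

Keep the ChAT cross, subject to staining, but label the Vgat mice with virus as adults. A reporter cross leaves a permanent mark of Cre activity, including activity during development. With Vgat, that can take in the majority of cholinergic neurons in this region, so you could credit their nicotine responses to GABAergic cells. Adult injection largely spares them. With ChAT, both routes usually label cholinergic cells almost exclusively.

1. Order a Cre-dependent GCaMP AAV. Serotype 10 at a few times 10^12 genome copies per ml is a sensible starting point.

2. Test your atlas coordinates in a pilot surgery. Then place about 30 nl unilaterally in Vgat mice around eight weeks old, along with Cre-negative littermates and a few extra mice for histology.

3. Leave four weeks for expression. This volume and timing suit patching, so check that they give you enough healthy cells per imaging field.

4. Look for label in the Cre-negative tissue. If there is more than a trace, dilute the virus or try another lot.

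5. Stain the ChAT cross for ChAT at your imaging age. Within the imaged nucleus, divide the number of cells carrying both signals by the number carrying GCaMP, aiming for at least 0.95. Apply the same test if you move to virus. Screen each crossed animal as well, and leave out any with plainly misplaced expression.

6. Check the injected Vgat tissue by in situ hybridization for Vgat. Findings are not uniform between laboratories, so your own histology should decide whether each label is usable.

7. When everything passes, prepare 250 µm coronal slices in cold NMDG solution and image fields clear of the needle track. Fill any cells you also patch with biocytin for later identification.

8. Should you later introduce chemogenetic receptors by virus, give the controls a viral label too, so that you compare like populations.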